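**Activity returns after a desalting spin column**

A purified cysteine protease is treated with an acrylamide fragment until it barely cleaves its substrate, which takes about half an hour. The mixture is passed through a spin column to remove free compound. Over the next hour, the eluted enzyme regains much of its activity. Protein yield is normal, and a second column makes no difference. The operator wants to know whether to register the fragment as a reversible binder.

**Possible cause.** The sample may have reached the column before a permanent bond formed. A mild electrophile can silence an enzyme by binding tightly, then take hours to react. Desalting lets the unreacted complex dissociate, so the time needed to lose activity cannot tell you when to load the column.

**Remedy.**

1. Incubate enzyme with excess fragment for about 1 hour and about 12 hours, provided both remain stable enough.
2. Age a vehicle sample for each duration, since a fresh control would make ordinary enzyme decay look like inactivation. Include known reversible and irreversible inhibitors.
3. Desalt all samples identically and let their rates settle.
4. Calculate R as the treated rate divided by its matching vehicle rate, at equal protein concentration.

**Interpretation.** Substantial, unchanged R supports reversibility over the period tested. If R drops towards zero, provisionally register slow irreversible inactivation. Twelve hours is only a starting point, so extend it if R is still falling. Very slow release also gives low R, so check the desalted protein for a persistent adduct by native mass spectrometry.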